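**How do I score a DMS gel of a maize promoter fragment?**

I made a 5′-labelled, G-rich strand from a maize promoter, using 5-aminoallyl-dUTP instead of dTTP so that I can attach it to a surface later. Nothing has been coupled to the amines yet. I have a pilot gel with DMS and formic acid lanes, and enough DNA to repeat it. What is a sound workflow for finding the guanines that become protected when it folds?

**Best answer**

Put every aminoallyl-dU (X) on your list of expected bands. After piperidine treatment, X gives bands in both reactions, so the formic acid lane shows A+G+X and the DMS lanes show G+X.

If you skip X as you would thymine, each X band displaces the assignments above it toward the 3′ end, by one purine in the ladder or one guanine in a DMS lane. An X next to a protected tract may also make that tract look partly exposed.

1. Write out all A, G and X positions. A cut that destroys residue n gives a labelled fragment n−1 nucleotides long. Any ordinary T in your primer remains a gap.
2. Anneal matched portions in 50 mM potassium chloride and 50 mM lithium chloride. Lithium disfavours quadruplexes and serves as the reference.
3. Add about 1% DMS for two minutes at room temperature, adjusting until most strands stay uncut. Quench, precipitate, and heat in 1 M piperidine at 90 °C for 30 minutes.
4. Load these beside untreated DNA, a piperidine-only sample and a formic acid ladder of the same modified strand.
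5. Fix the numbering at a distinctive cluster, since short fragments may be missing. Bands strong only in the ladder are A. Use your sequence to decide whether each band shared with the lithium lane is G or X.
6. Check that the resolved ladder bands match the combined count of A, G and X.
7. Subtract background, normalise to total lane signal, and calculate 1 − (potassium intensity / lithium intensity) for guanines only. X does not report guanine N7 accessibility.

Evidence for this cleavage is thin, and its mechanism and strength relative to G are unsettled. A blank piperidine-only lane does not exclude it. If in doubt, probe a thymine version and look for the bands that disappear, comparing patterns because mobilities may differ.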